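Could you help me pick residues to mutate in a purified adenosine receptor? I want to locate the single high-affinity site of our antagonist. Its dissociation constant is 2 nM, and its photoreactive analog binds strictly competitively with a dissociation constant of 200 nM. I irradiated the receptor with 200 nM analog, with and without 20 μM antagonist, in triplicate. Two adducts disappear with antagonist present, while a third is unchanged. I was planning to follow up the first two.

Go ahead with those two. Persistent labeling can conceal a real site when a weak parent loses to a tighter probe, or when both fit in one pocket. Your antagonist binds a hundred times more tightly than the analog, and their binding is mutually exclusive. With the probe at its dissociation constant and the antagonist at 10,000 times its own, the fraction of labeling left at that site should be about 2/10,002, effectively zero. The unchanged adduct therefore does not report the site you want. Mutate the pocket beside the protected residues and measure binding.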